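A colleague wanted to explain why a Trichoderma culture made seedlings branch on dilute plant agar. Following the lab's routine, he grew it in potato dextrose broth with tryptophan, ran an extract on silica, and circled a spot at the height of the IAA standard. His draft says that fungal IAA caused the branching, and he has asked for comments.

The draft needs evidence from the medium the seedlings grew on. Known producers can promote branching there while yielding no detectable IAA, even with plentiful tryptophan. He should culture the fungus in that medium, without agar, beside broth, with and without tryptophan. Height alone also cannot distinguish IAA from co-migrating metabolites. The spot must stain the standard's colour and deepen with tryptophan, and the extract must activate an auxin reporter. A positive confined to broth would leave his mechanism unsupported, without ruling out traces or induction by roots.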